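A microscopist would naturally assume that bright spots show where a tagged protein belongs. Yet in nematode neurons, mNeonGreen makes spots unaided, probably by aggregation, and can lend a misleading pattern to whatever carries it.

An electrophysiologist may likewise trust a silent recording. But a tag joined directly to a rhodopsin pump's C-terminus can abolish its current, possibly by obstructing it or hindering its delivery to the cell surface. Either way, the construct is mistaken for the native protein.

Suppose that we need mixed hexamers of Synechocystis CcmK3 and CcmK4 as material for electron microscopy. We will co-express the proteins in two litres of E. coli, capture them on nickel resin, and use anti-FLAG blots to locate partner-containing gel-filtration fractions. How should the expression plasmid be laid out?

This preparation depends on modified subunits assembling as usual, although added residues can alter both stability and contacts. As with the pump, a poor attachment site could conceal a real ability, and we might discard useful fractions or abandon the preparation. Here, moving the tags is enough to help, which it may not be for mNeonGreen.

The best positions are an empirical matter. Put His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. C-terminally tagged CcmK4 appears to suffer proteolysis, and same-end designs give weaker partner signals. Keep His on CcmK4, since exchanging the tags recovers less protein. Before scaling up, confirm intact bait and a clear FLAG band beside a His-CcmK4 plus FLAG-CcmK4 control.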